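Why would stool DNA promise chemistry that isn't happening? In short bowel syndrome, several genes taken to mark a bacterial bile acid pathway appear even when its products are nearly absent. Other bacteria probably supply similar genes. My takeaway is that a supposedly exclusive signature may cover strangers, so I should measure the thing itself.

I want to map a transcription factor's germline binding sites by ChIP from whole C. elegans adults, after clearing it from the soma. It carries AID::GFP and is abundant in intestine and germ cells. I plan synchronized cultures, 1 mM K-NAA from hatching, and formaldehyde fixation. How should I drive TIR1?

A driver's reputation is my equivalent of those genes, and germ cells could be the strangers it includes. If so, I would erase the very peaks I want and conclude that the factor barely binds there.

The nominally somatic eft-3p::TIR1 (unc-54 3′ UTR) can strongly deplete germline targets on this regimen, probably through faint germline expression. Reports conflict, so I'll check before scaling up. I'll image germ-cell GFP with eft-3p and intestinal ges-1p, with and without auxin, against tagged worms lacking TIR1. I'll choose a driver that clears somatic signal while preserving germline signal, and confirm that the remaining peaks disappear when germline sun-1p::TIR1 is added.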